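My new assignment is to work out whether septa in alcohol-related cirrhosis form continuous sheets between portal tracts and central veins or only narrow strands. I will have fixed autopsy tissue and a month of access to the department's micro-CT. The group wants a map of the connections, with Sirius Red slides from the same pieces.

My map depends on seeing fine structure, and an untuned wax scan gives only coarse anatomy. Freeze-dried, unstained liver looks more detailed, down to sinusoids, and still takes Sirius Red. But carefully scanned paraffin can reach nuclei, and experience varies by lab. I'll start with a slim core, a long scan, drift correction and phase retrieval, checked against a slide. If I can follow the septa, I'll keep wax. If I can't, I'll freeze-dry a neighboring fixed piece and measure it before and after, since shrinkage to 30% by volume is only a thinly supported estimate.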